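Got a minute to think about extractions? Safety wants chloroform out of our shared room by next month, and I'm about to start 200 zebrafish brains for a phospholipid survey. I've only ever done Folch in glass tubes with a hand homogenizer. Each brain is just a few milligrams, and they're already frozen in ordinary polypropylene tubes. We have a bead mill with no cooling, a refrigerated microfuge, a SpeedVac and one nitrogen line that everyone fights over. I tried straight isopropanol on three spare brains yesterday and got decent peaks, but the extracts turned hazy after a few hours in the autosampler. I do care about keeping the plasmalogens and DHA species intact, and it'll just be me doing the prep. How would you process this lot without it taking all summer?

I'd stay with isopropanol and add a cold hold before the final spin. It recovers phospholipids well and needs no drying. The haze is probably residual protein or salt precipitating slowly.

Run randomized batches of 24:

- Keep the brains on dry ice. Add zirconia beads and 300 µL of cold isopropanol containing 0.01% BHT and internal standards, including a deuterated plasmalogen. Use the existing tubes if they survive a trial in the mill.
- Mill twice for 20 seconds in a prechilled holder, with a minute on ice between bursts.
- Mix for 10 minutes, then leave overnight at −20 °C.
- Spin at 16,000 g for 15 minutes at 4 °C. Transfer 200 µL into two glass vials with inserts, 100 µL each, and keep the pellet for protein normalization.
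- Pool some leftover extract for QC, store everything at −80 °C, and load one day's injections at a time.

Avoid acid during extraction because it cleaves plasmalogens. Cold, BHT and dim light protect DHA. Include a tube-and-bead blank in each batch to catch plastic contaminants.

First, try a few spares, injecting immediately and after 24 hours in the autosampler. Plasmalogen and DHA signals within about 15%, with no rise in lysophospholipids, are good enough to proceed.

Also warm one of yesterday's hazy vials to room temperature. If it clears, suspect lipid coming out of solution, and dilute twofold, skip any added water and set the autosampler to 10 to 15 °C. If it stays cloudy, the cold hold and spin should fix it.

If haze persists, try 1:1 butanol/methanol in the same workflow. The cleaner fallback is MTBE/methanol/water at 10:3:2.5 in a hood, drying the upper phase unheated in the SpeedVac if it's solvent rated.

At two batches a day, prep should take about a week. Make enough spiked solvent for the whole study at once, so every brain gets the same standard mix.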